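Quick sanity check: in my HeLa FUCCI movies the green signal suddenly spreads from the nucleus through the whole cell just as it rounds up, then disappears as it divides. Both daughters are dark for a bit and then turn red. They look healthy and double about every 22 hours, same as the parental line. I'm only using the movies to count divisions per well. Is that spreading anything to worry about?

No, that spreading is normal. The green geminin reporter is held in the nucleus until the nuclear envelope breaks down at the start of prometaphase, when it spills into the cytoplasm. That is also about when HeLa cells round up, so you see the two together.

The rest of the sequence is also as it should be. The green disappears because APC/C targets the reporter for destruction from around the metaphase to anaphase transition, and the daughters stay dark until enough red Cdt1 reporter accumulates in early G1. With healthy cells and a 22 hour doubling time matching the parental line, you have no reason to change your imaging or run extra controls.

The spreading is actually a handy marker for counting, with a few practical points:

- Score one division when a rounded green cell becomes two daughters. The spreading marks entry into mitosis, so the split is what confirms completion.
- If you count automatically, the dark interval can break tracks or make daughters look like new cells. Allow gap closing across that interval, or follow them in phase contrast or brightfield if you recorded it.
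- Frames every 10 to 15 minutes should catch nearly every mitosis, since it takes about an hour in HeLa.

When comparing wells, use the same time window and divide by the starting cell number, so that seeding differences don't look like differences in proliferation.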